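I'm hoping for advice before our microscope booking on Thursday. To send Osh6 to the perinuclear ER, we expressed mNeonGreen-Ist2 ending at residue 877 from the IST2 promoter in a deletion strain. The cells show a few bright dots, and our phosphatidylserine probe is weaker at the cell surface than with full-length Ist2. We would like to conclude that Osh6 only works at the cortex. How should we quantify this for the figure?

Those dots matter most, because a protein spread through the ER should outline the nucleus. Without its plasma-membrane-binding end, Ist2 tends to mislocalize and apparently aggregate. A substitute anchor corrects this, suggesting that its disordered tail needs holding at both ends. Your probe may simply be reporting loss of working Ist2, and choosing fainter colonies is no dependable cure.

On Thursday, compare several transformants with full-length Ist2, using an ER marker. Experience differs among labs and the aggregation evidence is only microscopic, so verify it in your cells. If the dots recur, redesign. Adding a prenylation anchor is a useful control, although it sends Osh6 back to contacts.

For relocation, attach Ist2 residues 704–761 to a reliable ER resident, with roughly 23 or 40 spacer residues on the membrane side. This remains an untested proposal, so build several. Confirm a nuclear ring, then Osh6 recruitment relative to a binding-site mutant. After that, quantify your probe and test ist2Δ psd1Δ growth without ethanolamine.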